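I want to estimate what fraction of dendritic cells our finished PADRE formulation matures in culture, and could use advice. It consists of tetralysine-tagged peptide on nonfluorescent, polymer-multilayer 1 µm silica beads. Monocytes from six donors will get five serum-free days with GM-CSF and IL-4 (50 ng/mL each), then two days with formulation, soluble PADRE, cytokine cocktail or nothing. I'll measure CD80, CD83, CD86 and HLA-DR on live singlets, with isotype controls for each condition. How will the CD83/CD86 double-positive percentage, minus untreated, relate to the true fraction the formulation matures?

It should be a good estimate of the net fraction of live cells that your formulation brings to a mature phenotype at 48 hours, provided the untreated cells remain mostly immature, as they normally do.

You have no bare-bead arm, and polymer-coated silica might mature some dendritic cells by itself. That would matter if you wanted to attribute the effect to PADRE. Your question, though, is about the finished formulation, and the silica and polymer are part of it. A cell matured by the carrier has been matured by the formulation and belongs in your count. Subtracting a bare-bead response would remove part of the effect you want to measure, so untreated cells are the right baseline.

The readout suits the purpose. Immature monocyte-derived cells often express some CD86 but little CD83, so requiring both distinguishes mature cells well, with CD80 and HLA-DR providing supporting evidence. Ingested beads will raise side scatter, so draw the scatter gate widely enough to include loaded cells. The beads are nonfluorescent, and your isotypes for each condition will show any change in background staining.

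The subtraction gives the additional mature cells as a share of all live cells analysed. For example, 45% with formulation and 5% untreated means that the formulation matured about 40% of the population. If you prefer the share of cells that would otherwise have stayed immature, divide by 95%, which gives about 42%. With a low baseline, the two barely differ.

Calculate the difference within each donor, then report the mean and confidence interval across the six, using the cocktail to confirm that each donor's cells could respond. That is your estimate of the fraction the formulation matures.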